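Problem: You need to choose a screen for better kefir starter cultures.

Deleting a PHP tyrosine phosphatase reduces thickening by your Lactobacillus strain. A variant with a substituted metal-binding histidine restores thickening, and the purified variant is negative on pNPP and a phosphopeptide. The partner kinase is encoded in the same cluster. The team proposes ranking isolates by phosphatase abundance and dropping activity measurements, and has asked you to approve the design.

Possible fault: The design assumes that thickening was restored without catalysis. However, a histidine variant can be negative in both assays and still strip phosphate from its kinase. The screen could therefore omit a property that matters.

Check: Test this variant and a motif III catalytic arginine-to-alanine variant on the autophosphorylated kinase domain. Use 5 µg each of enzyme and substrate in 50 µl with 1 mM manganese chloride at pH 8, for two hours at 37°C. Include EDTA and enzyme-free controls, and confirm that wild type works. Immunoblot and express phosphotyrosine per total kinase as a fraction of the enzyme-free value. Repeat the complementation with a variant that stays near one, verifying its folding and cellular abundance.

Decision: If thickening is not restored, catalysis probably matters, so retain an activity measurement, preferably on the kinase. If thickening returns while the kinase remains hyperphosphorylated, an abundance screen is worth piloting.

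Limit: Such mismatches are sparsely documented, and a normal endpoint does not establish normal speed. Rank activities using shorter reactions with less enzyme.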